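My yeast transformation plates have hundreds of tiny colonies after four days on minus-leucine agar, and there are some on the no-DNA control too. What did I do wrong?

Most likely those tiny colonies are untransformed cells growing on a trace of leucine. Real LEU2 transformants are usually 1 to 2 mm across after three days at 30°C, so if nothing stands above the background, the transformation probably worked poorly too.

These are the causes I'd consider, likeliest first.

- You may have carried over nutrients, either in YPD or from dying cells in a dense spread. Wash the cells in sterile water before plating, and spread 10% and 90% on separate plates.
- The plates may contain some leucine. Check the dropout mix, and remake them with 6.7 g/l yeast nitrogen base without amino acids, 2% glucose and the correct supplement.
- The culture may be mixed or contaminated. Look at a colony under the microscope for bacteria, and restart from a single colony off the frozen stock. Reversion is very unlikely with leu2-3,112 and impossible with a full deletion.

To tell these apart, streak about eight colonies, including the largest, onto fresh minus-leucine plates, alongside some control colonies, the parent and a known Leu+ strain. Background won't form single colonies again, whereas real transformants will in two or three days. If the control colonies regrow, suspect the culture. Also streak the parent thinly on your original batch, where growth only on that batch implicates the plates.

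If the DNA plates have far more colonies than the control and those regrow slowly, you may have real transformants with a toxic insert. An empty vector comparison will show that, and a weaker or inducible promoter usually helps. Confirm anything that regrows by colony PCR, since you may already have what you need.

For a repeat, use mid-log cells, 100 ng to 1 µg of plasmid, freshly boiled carrier DNA and about 40 minutes at 42°C, with a known LEU2 plasmid as a positive control. Make fresh 50% PEG 3350 if yours is old, because evaporation noticeably cuts efficiency.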